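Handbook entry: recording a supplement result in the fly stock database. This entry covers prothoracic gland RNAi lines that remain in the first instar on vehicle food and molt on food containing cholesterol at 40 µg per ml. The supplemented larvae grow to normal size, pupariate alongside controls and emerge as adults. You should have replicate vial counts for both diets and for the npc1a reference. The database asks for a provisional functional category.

1. Check the final stage recorded. Cholesterol rescue is ambiguous when larvae stall as small second instars, because extra substrate can coax one molt from a generally weak ecdysone pathway. These lines reach adulthood normally, so that concern does not apply.
2. Compare cholesterol with vehicle across vials as usual, to confirm that the effect is reproducible.
3. Enter "suspected cholesterol uptake or trafficking defect," because complete rescue is the behavior expected of npc1a knockdown. This provisional label needs no further precursor feeding.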